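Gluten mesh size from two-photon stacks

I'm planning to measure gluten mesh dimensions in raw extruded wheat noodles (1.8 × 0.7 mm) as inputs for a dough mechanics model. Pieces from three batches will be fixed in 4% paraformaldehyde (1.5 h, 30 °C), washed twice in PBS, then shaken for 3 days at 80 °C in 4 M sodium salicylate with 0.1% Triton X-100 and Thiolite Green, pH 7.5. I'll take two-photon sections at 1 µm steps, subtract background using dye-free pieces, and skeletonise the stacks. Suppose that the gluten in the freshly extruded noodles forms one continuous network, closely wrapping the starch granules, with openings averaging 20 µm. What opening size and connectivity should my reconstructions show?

The detail that matters is the three days at 80 °C. Wheat starch gelatinises at roughly 55–65 °C in excess water, and concentrated salicylate lowers that temperature further. Your raw noodles will effectively be cooked during clearing, with the granules taking up liquid, swelling and leaking amylose.

Could fixation hold the mesh in place? Paraformaldehyde cross-links the protein but does little to the starch, and a lightly fixed gluten network is still deformable. Because it closely wraps the granules, there is little spare room, so their swelling will stretch it directly. Even a doubling of granule volume would increase diameter by about 26%, taking a 20 µm opening to roughly 25 µm, and the swelling could be considerably greater. Thin strands are liable to tear, merging neighbouring openings, while others will be squeezed together.

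You should therefore expect openings larger and more variable than 20 µm, probably with broken links and more free ends than the fresh network had. The main network may still span the stack, but its branch counts will not reliably represent raw dough. The exact changes cannot be predicted from the recipe. Dye-free subtraction only corrects background, and all three batches could agree while sharing the same distortion. Rescaling by the noodle's overall expansion would not restore torn connections either.

I would try clearing at room temperature to 30 °C, bearing in mind that salicylate can swell starch even without heating. Measure the same pieces before and after clearing, and compare granule sizes, openings and branching with uncleared cryosections or shallow stacks of uncleared noodle. Use cleared stacks for the mechanics model only if those agree, and otherwise take the dimensions from the uncleared material. The 80 °C reconstructions would give you the geometry of a swollen, heat-treated noodle.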